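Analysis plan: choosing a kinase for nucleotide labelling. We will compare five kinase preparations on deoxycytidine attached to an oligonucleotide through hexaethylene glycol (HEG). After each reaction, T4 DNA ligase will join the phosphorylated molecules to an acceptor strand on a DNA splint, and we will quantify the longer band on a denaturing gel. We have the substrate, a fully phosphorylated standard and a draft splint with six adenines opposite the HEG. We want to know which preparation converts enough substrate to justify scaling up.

Most people would keep the adenines, since they stack like a helix, and read the ligated fraction as kinase conversion. However, that stiff stack probably holds the junction beyond the tether's reach, so even an excellent kinase would look inactive. Thymidines can apparently loop out. This explanation rests on yields and geometry rather than structures, so we will validate capture first.

1. We will match the spacer to the tether. A tether typically spans 0.79 times its extended phosphate-to-phosphate length, so HEG, at 24.5 Å, spans about 19 Å. For n stacked bases, with m = n + 1, the span in ångströms is d = √[(3.3m)² + (20 sin(17.3° × m))²]. Two bases give 18.6 Å and six give about 29 Å, although there is no sharp cutoff.

2. We will replace the six adenines with two unpaired thymidines. This matters most, because it should take capture from almost nothing to most of the standard. Any longer spacer will also be thymidine.

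3. We will use single-turnover conditions at 20°C, with 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. ATP, including carryover from the kinase reaction, will stay at or below 33 µM, because more strands the adenylated intermediate.

4. We will follow the standard over six hours on a denaturing gel, quantifying substrate, product and adenylate, which runs about one nucleotide above substrate. If adenylate accumulates, we will lower ATP, check pairing or incubate longer. If substrate stays unreacted, we will revisit the spacer.

5. We will include a mismatched splint, expecting roughly 100-fold less product.

6. Only then will we estimate conversion, dividing each sample's ligated fraction by the standard's under identical conditions. Any other tethered base will need its own calibration.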